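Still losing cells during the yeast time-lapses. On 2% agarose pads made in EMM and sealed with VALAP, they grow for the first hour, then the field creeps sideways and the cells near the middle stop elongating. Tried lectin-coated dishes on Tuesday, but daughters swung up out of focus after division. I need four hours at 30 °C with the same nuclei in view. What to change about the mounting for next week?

The stalled center most likely means oxygen is running out under the sealed coverslip, while the creep suggests the pad is shrinking or settling as it warms. I'd combine your two methods by putting an unsealed pad over cells in a lectin-coated dish, which holds daughters flat and lets air in.

- Coat the glass with 1 mg/mL soybean lectin, settle log-phase cells for 10 minutes, and rinse to leave them sparse.
- Cover them with a fresh slab of 2% agarose in supplemented EMM, about 10 mm wide and 1 to 2 mm thick. Wick away excess liquid so it cannot slide.
- Put wet tissue around the inside rim, clear of the pad, and close the lid without sealing it.
- Equilibrate on the stage at 30 °C for 30 minutes, warming the objective too if you can, and use hardware autofocus.

Run one four-hour trial with your usual imaging in some fields and only occasional brightfield in others. If just the fluorescence fields stall, reduce the light dose. If all stall, check the temperature at the glass and the medium. Healthy wild-type pombe should divide about every three hours or a little longer in EMM.

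Small residual drift can be registered out in Fiji. If growth still fails, a CellASIC-style perfusion plate sized for your cells will keep them both flat and fed.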